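Small RNA sequencing is used to find viruses in mosquito cultures, through the fragments that cellular defences cut from them. Some stocks infected with densovirus nevertheless give no such fragments, possibly because their defences leave it unprocessed.

Heating cells is used to detect drug binding, through altered stability of the target protein. The inhibitor GSK′872 binds purified RIPK3, yet leaves that kinase's stability in cells apparently unchanged, for reasons unknown. Each method reports a consequence that its target event need not have.

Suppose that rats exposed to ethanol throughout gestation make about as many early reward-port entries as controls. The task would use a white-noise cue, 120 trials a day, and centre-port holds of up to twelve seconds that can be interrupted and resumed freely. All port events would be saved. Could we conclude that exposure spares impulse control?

This too is a negative drawn from an optional consequence, whose absence can't exclude the event. A premature departure stands where infection or binding did, and port entry where the fragments or altered stability did. Cancelled departures are omitted, so impairment may be understated. Before concluding anything about impulse control, do the following.

1. Recover early withdrawals that end in a quick return without a reward-port visit, setting duration limits blind to group.
2. Treat these as a main impulsivity outcome. They are several times commoner than early entries and can differ when entries don't.
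3. Calculate both measures per trial, omitting correction trials.
4. Report both at short and long holds, split at a predetermined point such as four seconds.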